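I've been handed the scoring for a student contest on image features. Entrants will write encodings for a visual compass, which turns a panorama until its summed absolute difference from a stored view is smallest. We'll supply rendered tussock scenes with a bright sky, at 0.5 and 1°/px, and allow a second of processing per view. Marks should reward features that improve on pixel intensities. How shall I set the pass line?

A pass line is a control, and many entries will differ from the obvious control in an accidental way: they'll flatten a large background. If that background harms the score, clearing the line shows only that it was removed, and says little about the idea being judged.

Almost any edge or detail filter sends uniform sky to zero. Untreated pixels retain the stark contrast with vegetation, which probably makes them align close plants whose outlines change most with viewpoint. If I set the line there, I'd pass features that add nothing, and teach the class that intensities are a bad encoding.

Under this sky, raw greyscale is a handicapped benchmark. Zeroing the sky can move pixels from around the bottom to level with edges and above wavelets at 1°/px, so that version will set the line.

I'll export the renderer's masks, zero the sky in stored and current views, and make sure that it now contrasts less with the terrain. The score will be the sideways distance at which 10% of locations are more than 22.5° out. I'll mark each resolution separately, since wavelets should benefit from fine detail at 0.5°/px. Raw greyscale will appear on the leaderboard for reference, but an entry passes only by beating sky-adjusted pixels.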